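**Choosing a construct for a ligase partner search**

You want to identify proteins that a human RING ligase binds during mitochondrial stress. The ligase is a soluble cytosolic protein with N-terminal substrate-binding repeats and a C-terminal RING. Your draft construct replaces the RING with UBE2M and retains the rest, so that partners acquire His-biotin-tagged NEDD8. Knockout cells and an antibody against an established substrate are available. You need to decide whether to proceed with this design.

**Usual choice:** Most people would remove only the RING and keep the remaining architecture, and that is appropriate here.

**What to consider:** This design can disappoint with multipass membrane ligases such as AMFR. A fusion retaining the membrane region may be expressed but nearly inactive, making it important to compare short cytosolic fragments. Your ligase is soluble and has no membrane region to remove. Its substrate-binding repeats are already in the cytosol, and trimming them could discard contacts you want to detect.

**Action:** Build the fusion as drawn. Express it with tagged NEDD8 in the knockout cells, alongside unfused ligase as a baseline. Run the routine pilot blots for expression, total NEDD8 conjugates and modification of the established substrate. Once both activity readouts are positive, scale up under your stress condition and purify on nickel followed by streptavidin for mass spectrometry. Include unfused UBE2M to help recognize background. Look for known partners among the hits, and confirm new candidates through binding and ubiquitination assays with the intact ligase.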